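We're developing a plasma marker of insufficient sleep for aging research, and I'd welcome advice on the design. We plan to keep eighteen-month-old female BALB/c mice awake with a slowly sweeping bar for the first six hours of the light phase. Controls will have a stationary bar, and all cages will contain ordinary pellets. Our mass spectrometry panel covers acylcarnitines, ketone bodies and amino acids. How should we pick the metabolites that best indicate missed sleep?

Your panel responds strongly to feeding and fasting, so the largest differences might simply indicate nutritional state. Young males kept awake by handling can lose about 5% of their weight with food in reach. Intake is inconsistent across laboratories, sometimes unaltered and sometimes more than doubled, so test what happens with older females and your apparatus.

Start by weighing both groups at sampling time on two ordinary days and after a pilot session. Express each change relative to that mouse's baseline average, and measure pellets eaten, allowing for spills.

Should consumption climb, match rations or remove pellets from both groups. Check weight regardless, because the extra food may not cover their needs.

Should weight decline, pair-feeding alone won't reproduce the deficit. Add a stationary-bar group without food, adjust the fast to give the same loss, and confirm that they sleep. Consider supplementing another deprived group enough to maintain weight, with sleeping controls on that diet.

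Draw all blood at the same circadian time, before refeeding. Shortlist metabolites that separate deprived mice from fed and fasted controls alike, especially those that persist under supplementation.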